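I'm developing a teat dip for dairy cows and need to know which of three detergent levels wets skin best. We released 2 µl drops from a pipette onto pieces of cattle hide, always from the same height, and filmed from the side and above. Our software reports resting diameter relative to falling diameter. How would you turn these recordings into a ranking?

A camera measures a drop's outline, including any air inside it. Pipetting can introduce bubbles, more readily with more detergent, so your software's ratio may shrink even as more skin gets wet.

Rank the dips by overhead wetted area, measured equally long after landing once spreading stops, keeping liquid volume at 2 µl. If you normalise, use the volume-derived diameter, (6V/π)^(1/3) = 1.563 mm. The bubble evidence comes from limited work on leaves, so compare your falling drops with that diameter, look for air, and recheck the ranking without bubbly drops.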